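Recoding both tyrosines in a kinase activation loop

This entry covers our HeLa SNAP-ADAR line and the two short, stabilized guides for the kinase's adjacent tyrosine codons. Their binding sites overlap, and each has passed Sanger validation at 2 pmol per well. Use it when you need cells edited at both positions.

1. Transfect both guides in one mix, at 2 pmol each. They appear to edit and then leave, so overlap need not cause competition.
2. Also pair each with 2 pmol of a non-overlapping, enzyme-recruiting guide. Evidence for overlapping pairs is limited, and this control matches the demand on the enzyme.
3. Compare Sanger G/(A+G) at each site. If editing falls with any partner, titrate the dose, because enzyme or delivery may be limiting.
4. Stagger or design a dual-site guide only if the loss is specific to the overlapping pair. Otherwise, that work is needless.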